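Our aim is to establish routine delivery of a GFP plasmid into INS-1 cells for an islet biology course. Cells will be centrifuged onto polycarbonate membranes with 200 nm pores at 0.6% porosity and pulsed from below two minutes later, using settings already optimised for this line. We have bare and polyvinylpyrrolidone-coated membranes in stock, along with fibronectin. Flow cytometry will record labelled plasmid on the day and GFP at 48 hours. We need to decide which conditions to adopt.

The primary comparison will be between surfaces, with alumina added as the positive control. We will prepare it by depositing about 12 nm on the polycarbonate by atomic layer deposition at 90 °C.

Testing only our stocked materials could mean choosing among three near failures. Centrifugation does not guarantee a seal over the pores, and even fibronectin may not help within two minutes. We expect much higher delivery on alumina, probably because cells adhere sooner.

All four surfaces will share the same cell density, plasmid concentration, pulses and delay on three independent days. The primary outcome will be the percentage of plasmid-positive cells immediately after pulsing, gated against untreated cells and compared with alumina within each day. Poor delivery will prompt inspection for clumping before any voltage increase.

We will reseed known numbers, including pulse-only controls, and adopt the condition giving the most expressing cells at 48 hours. Absolute counts are necessary because viability staining misses detached cells.

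Evidence against fibronectin is limited and sealing is an inferred explanation, so our own measurements will determine the choice.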